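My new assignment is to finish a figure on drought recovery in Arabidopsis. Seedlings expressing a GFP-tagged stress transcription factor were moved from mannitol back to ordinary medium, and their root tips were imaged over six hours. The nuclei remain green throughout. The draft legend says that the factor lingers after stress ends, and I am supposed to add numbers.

Before measuring brightness, I should establish what is glowing. GFP can survive after the attached factor is degraded. Clear cytoplasm would not settle it, as I have not checked how freed GFP distributes in these roots.

I will freeze root tips at each imaging time, extract cold with protease inhibitors, and blot with anti-GFP, keeping the 27 kDa region. If full-length fusion consistently dominates the GFP-specific bands, I can reasonably use fluorescence. If fragments take over, my numbers must come from the loading-normalized full-length band. The word "lingers" waits for that blot.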